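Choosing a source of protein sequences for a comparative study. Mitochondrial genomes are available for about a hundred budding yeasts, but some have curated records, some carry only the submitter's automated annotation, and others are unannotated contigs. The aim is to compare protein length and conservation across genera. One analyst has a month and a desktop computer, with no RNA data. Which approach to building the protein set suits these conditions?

Reannotate all the genomes with one pipeline, and use the curated records as the standard for checking it. Mixing existing annotations would let differences in start codon and intron calls masquerade as biological differences in length.

MFANNOT is the best first choice, through its web server or a local container. Define all coordinates with genetic code 4, because under code 3 it accepts upstream ATA codons as starts and inflates protein lengths. Then translate the joined exons separately, using Codetta or conserved alignment positions to choose code 3 where CUN encodes threonine and code 4 where it encodes leucine. Many yeasts that reassign CUN appear to keep ATA as isoleucine and may need a custom table. Test the pipeline on about ten curated genomes in the first week, then run the rest.

Extract Cox1, Cox2, Cox3, Cob, Atp6, Atp8 and Atp9 as the core set. Treat Var1/Rps3 and the complex I subunits separately, since they are absent from some lineages. Align each protein with MAFFT and spend two weeks inspecting terminal extensions, indels at exon junctions, and sequences differing from close relatives by more than about five residues. Apply one rule for starts, such as preferring the conserved ATG, and search for missing genes with TBLASTN before accepting a loss.

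Measure lengths before trimming alignments, and log every edit. Without RNA, boundaries remain inferences, so use the last week to run the comparison with and without doubtful sequences.

Curated records alone would be better if they happened to cover every genus of interest. Transferring annotations from a reference works well among close relatives and is a useful fallback for genes MFANNOT misses.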